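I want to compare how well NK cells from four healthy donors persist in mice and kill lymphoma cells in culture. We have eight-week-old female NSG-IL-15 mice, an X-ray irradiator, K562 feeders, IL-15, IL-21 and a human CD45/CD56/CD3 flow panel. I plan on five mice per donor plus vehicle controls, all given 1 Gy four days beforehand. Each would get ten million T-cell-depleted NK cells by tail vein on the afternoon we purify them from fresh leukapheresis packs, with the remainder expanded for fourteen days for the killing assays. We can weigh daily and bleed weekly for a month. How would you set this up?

The mice and dose suit your question. Human IL-15 in this strain should sustain fresh NK cells without cytokine injections, and 1 Gy is mild enough that NSG mice should tolerate it, with the four-day gap unlikely to matter. You need fifty million cells per donor plus a seed for expansion, which a full leukapheresis pack normally provides comfortably.

Residual T cells could expand and cause graft-versus-host disease, but that is unlikely to dominate within a month after good depletion, and your CD3 stain and daily weights should reveal it. The vehicle mice receive the same irradiation and bleeds, so they give a fair baseline for both weight loss and staining background.

Each donor is also a separate preparation, so a pack that waited longer could look like a donor with poor persistence. Purifying and injecting fresh cells on the same afternoon limits that risk, and your usual viability and purity readings should flag a poor preparation. Even so, five mice measure one preparation five times, and your biological sample remains four donors.

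The mice receive fresh cells, whereas the killing assays use cells shaped by two weeks of feeders and cytokines. That treatment is the same for every donor, so each comparison is fair in itself. The two rankings may well disagree, however, and a mismatch would not show a trade-off between persistence and killing. Blood counts likewise describe circulating cells, since some will settle in tissues.

I would go ahead as planned, timing irradiation from the confirmed collection dates and spreading donors across cages. Follow human CD45-positive, CD56-positive, CD3-negative cells in a fixed blood volume each week. Expand the remainder on irradiated K562 with IL-15 and IL-21, then test all donors on day fourteen against the same lymphoma line at matched effector-to-target ratios. Report the outcomes as persistence of fresh cells and killing by expanded cells.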